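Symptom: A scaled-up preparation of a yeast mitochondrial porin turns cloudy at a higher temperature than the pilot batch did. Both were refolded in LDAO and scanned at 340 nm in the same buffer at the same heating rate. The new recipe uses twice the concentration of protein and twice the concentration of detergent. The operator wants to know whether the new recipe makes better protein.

Likely cause: Doubling both ingredients preserves their ratio but can still delay aggregation. The added detergent apparently protects more than the added protein harms, even when micelles already far outnumber proteins. Protein quality may be unchanged.

Quick check: Dilute the new batch twofold with detergent-free buffer and rescan beside the pilot. If the gap closes, concentration explains it.

Full check: Prepare a fivefold protein series at constant LDAO and an eightfold series scaling both together. The first alone could mislead you, because its midpoints may fall while those of the second rise. Examine folding by circular dichroism and look for oligomers. Scan against detergent-matched blanks at several rates between 0.5 and 5°C/min, fit sigmoids, and plot midpoint against concentration and rate. Assign no midpoint to flat traces.

Remedy: Compare independent refoldings at one protein concentration, one detergent concentration and one rate, chosen where folding is good, transitions finish and trends are linear.

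Limit: This behavior has not been widely tested, so take its direction and size from your own series.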